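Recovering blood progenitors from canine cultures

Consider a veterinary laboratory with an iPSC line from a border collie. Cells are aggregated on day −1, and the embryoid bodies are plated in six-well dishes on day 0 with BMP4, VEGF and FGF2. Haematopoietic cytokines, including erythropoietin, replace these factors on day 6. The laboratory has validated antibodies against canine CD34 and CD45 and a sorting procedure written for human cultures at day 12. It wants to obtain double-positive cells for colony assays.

The telling detail is that a human harvest date is being applied to attached dog embryoid bodies, where progenitors are already emerging when the cytokines are added. Endothelial-like CD34+ cells become enriched on days 3–5. Double positives are most evident on days 6–7 as round cells start to lift off, and they can disappear by day 9. Round cells continue to accumulate until about day 18, but become overwhelmingly erythroid. Day 12 is therefore roughly five days late, however productive the dish looks.

The harvest should be planned for day 7, with day 6 as the alternative. Where possible, a pilot comes first, with wells stained on each of days 5–9. Sampling every third day could step over the whole window. Floating and adherent cells are assessed separately, using the following calculation.

Yield per well = viable cells per well × fraction positive for both CD34 and CD45.

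Dividing the required cell number by this yield gives the minimum number of wells, to which an allowance for sorting losses is added. Prolonging the culture is no substitute for more wells. When the sorter is available only once, three platings a day apart supply days 6, 7 and 8 on that date.

Floating cells are recovered and returned at the day 6 medium change. At harvest, they are pooled with the gently dissociated adherent layer unless the pilot indicates otherwise. These measures are sensible precautions that have not been optimised. Live single cells bearing both markers are sorted, since either marker alone includes other populations.

Colonies are scored after 14 days in methylcellulose. Small, primitive-type erythroid colonies should predominate, with some macrophage and mixed colonies, so the appropriate description is primitive-like progenitors.

The schedule derives from one protocol and apparently one line, and may reflect the protocol as much as the species. It must be remapped for stromal co-culture, erythropoietin-free media, or Wnt activation with Activin inhibition.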